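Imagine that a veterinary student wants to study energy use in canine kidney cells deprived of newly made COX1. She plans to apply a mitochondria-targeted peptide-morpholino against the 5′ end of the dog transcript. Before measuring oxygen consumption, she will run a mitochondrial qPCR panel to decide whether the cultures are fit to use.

**Would low COX1 mRNA mean damaged cultures?**

Not necessarily. Such targeting rapidly depletes it in one human line, so she should check in dog cells. Whether translation failure or 5′ binding is responsible remains unresolved.

**Must a ribosome inhibitor reproduce the drop?**

No. Outcomes differ by laboratory, so she should test her cells' response. A mismatch alone doesn't indicate an artifact.

**What should decide whether she continues?**

She should label new proteins and quantify mRNA independently, alongside an internal-site control. If synthesis of COX1 alone falls and untargeted RNAs hold, she should proceed.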